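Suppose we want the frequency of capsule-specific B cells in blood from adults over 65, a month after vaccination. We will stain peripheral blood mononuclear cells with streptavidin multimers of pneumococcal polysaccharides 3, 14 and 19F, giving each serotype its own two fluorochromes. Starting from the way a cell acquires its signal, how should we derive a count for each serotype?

A B cell whose receptor recognises one capsule binds both labelled versions of it, so it should show those two colours and no others. With sialylated group B Streptococcus multimers, many human B cells also bind several serotypes, partly through Siglec-9, which calls for a blocking antibody. These probes, however, are pneumococcal. Whatever explains the difference, they give mostly single-serotype cells and specific counts without that block. Stain as usual, count cells positive for exactly one serotype's pair and negative for all other probe colours, and divide by total B cells.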